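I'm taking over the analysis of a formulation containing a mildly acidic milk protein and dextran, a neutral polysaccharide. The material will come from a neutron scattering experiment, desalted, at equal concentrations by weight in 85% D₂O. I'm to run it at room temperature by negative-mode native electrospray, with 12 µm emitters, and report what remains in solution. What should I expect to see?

I'm inheriting the previous experiment's medium along with its sample. Anything that comes along like that can obstruct the readout, making amounts look low. DNA repair assays have this trouble: adding more nuclear extract can yield less apparent activity, probably because bystander proteins coat the test DNA.

My bystander is heavy water, and I could wrongly report that the protein has dropped out of solution. D₂O can severely weaken negative-ion signals even from moderately acidic proteins, apparently by spreading them over sodium adducts, whereas neutral polysaccharide is little affected. So I suspect I'll see mostly dextran, though the evidence covers few analytes and not this formulation.

To settle it, I'll make fresh mixtures in H₂O and 85% D₂O, holding concentration and emitter size fixed, and switch polarity without retuning. If the solvent is responsible, the protein should lose far more signal-to-noise in negative mode and carry more sodium. In that case I'll run the real samples with 1 µm emitters and ammonium acetate, expecting incomplete recovery.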